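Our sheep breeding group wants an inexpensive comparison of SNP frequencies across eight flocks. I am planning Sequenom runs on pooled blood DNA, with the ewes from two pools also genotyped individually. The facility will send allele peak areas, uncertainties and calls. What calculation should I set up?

Try deducting each peak's uncertainty before calculating proportions. In Black Tiger shrimp, this can remove much of the homozygote scatter that raw areas leave, with little effect on heterozygotes.

Zero any negatives and calculate B/(A + B) for ewes and pools. Interpolate pool frequencies with the AA, AB and BB means anchored at 0, 0.5 and 1, capping both ends. A heterozygote-only adjustment would miss offset homozygotes.

Repeat without the deduction. If deducting separates the sheep clusters better without worsening your two known pools, use it. If not, keep raw areas with all three anchors.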